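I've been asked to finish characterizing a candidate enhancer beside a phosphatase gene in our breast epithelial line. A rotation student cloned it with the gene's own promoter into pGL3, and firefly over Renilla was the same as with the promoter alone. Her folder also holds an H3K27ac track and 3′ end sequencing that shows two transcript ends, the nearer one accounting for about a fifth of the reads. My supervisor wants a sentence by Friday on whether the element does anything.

Writing "inactive" would claim more than she measured. pGL3 ends luciferase with the SV40 late polyadenylation site, which processes nearly every transcript. An enhancer can also raise mature mRNA by improving cleavage at a weak site, and SV40 leaves no room for that gain. Our gene's lightly used proximal site could be just such a site.

I'll keep her plasmids as A (promoter alone) and B (plus enhancer), then make matching C and D by replacing SV40 entirely with about 100 bp around the proximal site, including its upstream and downstream elements. After equimolar transfection, B/A estimates transcription and (D/B)/(C/A) estimates processing. I also need D/C, the net gain, since a drop in B alone would inflate the processing figure.

Any gain needs backing from reduced read-through, with unchanged mRNA stability and start site. Then I'll delete the endogenous element and measure isoforms alongside total mRNA, in resting and stimulated cells.

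Evidence for this mechanism is narrow, so I won't assume it applies. Friday's sentence is: "We detected no transcriptional enhancement, and processing remains untested."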